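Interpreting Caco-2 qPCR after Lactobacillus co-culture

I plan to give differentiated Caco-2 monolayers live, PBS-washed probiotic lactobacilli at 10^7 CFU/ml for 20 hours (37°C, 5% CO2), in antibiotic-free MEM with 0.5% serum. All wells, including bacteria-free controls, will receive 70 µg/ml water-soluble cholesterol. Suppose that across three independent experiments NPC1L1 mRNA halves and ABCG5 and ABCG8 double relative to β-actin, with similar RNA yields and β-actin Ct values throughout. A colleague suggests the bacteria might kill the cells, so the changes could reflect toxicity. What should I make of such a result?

I'd first ask what killing would look like. Substantial cell loss should lower RNA yield and probably disturb β-actin, yet both are steady. Two transcripts also rise while one falls, in a coordinated pattern typical of LXR-type sterol regulation. Mild stress isn't excluded, but death is a poor explanation.

Could the bacteria acidify the medium enough to matter? Standard MEM contains about 5.5 mM glucose, giving at most roughly 11 mM lactic acid against about 26 mM bicarbonate. Under 5% CO2, I'd expect a drop of a few tenths of a pH unit, which differentiated Caco-2 cells should tolerate.

I also wonder whether the bacteria simply remove cholesterol from the medium. However, depriving the cells of cholesterol should tend to raise NPC1L1 and lower ABCG5 and ABCG8, the opposite of this result.

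I'd therefore read this as a real transcriptional response to live lactobacilli or their metabolism, in the direction of less cholesterol uptake and more efflux, with toxicity unlikely. An endpoint pH reading and a monolayer resistance measurement would be cheap reassurance for my colleague. Claiming that absorption actually falls would require a cholesterol transport assay.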